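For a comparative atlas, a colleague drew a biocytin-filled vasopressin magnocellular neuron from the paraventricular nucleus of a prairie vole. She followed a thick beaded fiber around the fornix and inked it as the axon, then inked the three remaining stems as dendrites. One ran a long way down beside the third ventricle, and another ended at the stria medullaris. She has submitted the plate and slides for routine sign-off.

Most people would likewise secure the pituitary-bound axon first and name the rest by elimination. Yet the corresponding rat cells can have several axon-like processes, and two of her "dendrites" follow plausible axonal routes. The rat evidence is modest and may not carry over to voles, so the slides must decide.

Before approval, she should focus through every origin on the soma and proximal dendrites, then pursue each fiber to its termination. The ventricular fiber is axon-like if it holds its diameter over that distance, breaks into many thin beaded strings, or contains vesicular glutamate transporter 2. Beads by themselves would not settle it.

The other fiber may only seem to end, since label can disappear at myelinated tracts. She should search along the stria medullaris and in the lateral habenula, showing any continuation with a gap marked as inferred.

The revised legend should give separate minimum counts for main axons, their collaterals and independent axon-like processes. Short beaded dendritic offshoots need a distinct ink, with totals stated with and without them.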